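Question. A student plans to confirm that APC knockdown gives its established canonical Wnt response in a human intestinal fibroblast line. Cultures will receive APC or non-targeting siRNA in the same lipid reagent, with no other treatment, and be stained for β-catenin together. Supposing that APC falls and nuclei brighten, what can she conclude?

Model answer. Transfection stress is no explanation, since both groups undergo it. The design does resemble those where something irrelevant inflates a score, as when measures of neuronal excitation also reward one cell predicting another's silence.

For that error, β-catenin must accumulate without the pathway switching on. TGFβ can do this in fibroblasts, raising even the nuclear and "active" pools while the nuclear:cytoplasmic ratio dips. Labs differ on this, so TGFβ experiments need that ratio checked.

Her only treatment, however, removes part of the complex that destroys β-catenin, which is itself a textbook way to activate the pathway. Nuclear intensity and the ratio rise together in that case. She should compare background-subtracted nuclear intensities across independent experiments and report the expected response.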